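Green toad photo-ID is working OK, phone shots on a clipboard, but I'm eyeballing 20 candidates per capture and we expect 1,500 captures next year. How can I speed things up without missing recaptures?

Use your confirmed recaptures to shorten the list, since most true matches probably sit in the first few ranks.

1. Find the rank and score of 50 to 100 known recaptures, including some between years. Use tagged or exhaustively checked animals if possible, since matches found by the software flatter it.
2. Choose the shortest list that catches about 98 percent. If that's five, you drop from 30,000 comparisons to 7,500 at most.
3. Triage by score. Confirm a clear winner and stop, check only the top two or three when scores are below those of any known match, and keep all 20 for ambiguous cases and poor pictures.
4. Make the photographs consistent. Fix the phone overhead, shade the toad, and crop alike, head up. Try having a helper hold it briefly under shallow, clean water, gently drawing the hind legs back by the ankles, and include the legs in the crop. Water suppresses gloss and skin shadows that blotting leaves, and the pose exposes leg markings, so more true matches may rank first. The gain is uncertain for green toads outdoors, so compare ranks both ways before switching.
5. Keep two or three good pictures per toad, including the latest, and group candidates by individual.
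6. Give a random 5 to 10 percent of supposedly new toads a deeper search, and lengthen the list if misses appear.

If true matches are scattered down to rank 20, you're probably already missing some. In that case, test another matcher, such as HotSpotter or Wild-ID, on the same known pairs before the season starts.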